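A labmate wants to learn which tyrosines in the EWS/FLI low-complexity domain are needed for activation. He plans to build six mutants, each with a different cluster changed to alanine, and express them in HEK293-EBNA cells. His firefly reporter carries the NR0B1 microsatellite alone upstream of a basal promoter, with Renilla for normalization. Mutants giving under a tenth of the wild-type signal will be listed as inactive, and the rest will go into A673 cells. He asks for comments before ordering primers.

His only reporter has the microsatellite cut away from its own promoter. In these cells, the tyrosine-to-alanine mutant DAF looks nearly dead on such a construct yet matches wild type on the native NR0B1 promoter. In A673 cells it activates about half as many microsatellite targets as wild type and fails to restore colony formation. His cutoff could therefore discard a partly active mutant.

The essential change is to screen all six on the native promoter from the outset. He should clone about 1.6 kb of NR0B1 promoter, spanning the repeat and transcription start site, into a promoterless firefly vector. He also needs repeat-free versions of both reporters, because induction can be attributed to the microsatellite only if removing it lowers the response.

Each run should include wild type, empty vector and an EWS-domain deletion, with comparable protein levels. Fold induction, F, is a sample's firefly/Renilla ratio divided by that of empty vector. One sensible score is (F_mutant − 1)/(F_wild-type − 1), recorded separately for each reporter. Replicate scatter in the domain deletion can define the inactive range in place of his fixed cutoff.

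If he wants to say that a mutant equals wild type on the native promoter, he should titrate both at matched protein levels. A match confined to high doses would suggest reporter saturation.

Even a true match does not establish full function. In A673, he can deliver shRNA against EWS/FLI on day 1, introduce the mutant on day 5 and collect RNA for sequencing on day 16. He should examine many targets, since rescue can be selective, and compare with wild-type rescue, which recovers only about three quarters. Transformation needs its own soft agar assay.

He should order the native promoter primers with the rest, and advance mutants that work on either reporter.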